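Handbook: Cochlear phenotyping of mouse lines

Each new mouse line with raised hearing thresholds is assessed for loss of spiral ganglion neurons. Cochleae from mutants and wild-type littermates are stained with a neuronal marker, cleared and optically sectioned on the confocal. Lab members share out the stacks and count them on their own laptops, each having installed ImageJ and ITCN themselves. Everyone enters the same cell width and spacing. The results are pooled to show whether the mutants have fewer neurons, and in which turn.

Confirm that every laptop runs the same version before pooling anything. Two plug-ins go by the name ITCN, and identical size settings do not make them agree. A difference between laptops could therefore pass for a phenotype.

1. Inspect each installation for a threshold control. The one from UC Santa Barbara's Center for Bio-Image Informatics provides it, while the one hosted by ImageJ reportedly omits it. Where it is absent, assume 0.0 and expect too many cells, probably because dim specks are accepted.
2. Move everyone to the Santa Barbara plug-in, start at threshold 0.1, and redo any work done at 0.0. This comes before fine tuning because the excess can be large, at around 60% over manual counts in guinea pig tissue.
3. Set width and minimum distance from mouse neurons measured in our images, since both depend on cell size and pixel size.
4. Draw around Rosenthal's canal in about five mid-modiolar sections for each region, so that no single plane dominates. If an animal was implanted, skip planes where the electrode's shadow hides cells.
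5. Give a sample of those exact areas, from all turns, to a person blind to genotype and automated results. Agreement at 0.1 has only narrow support, from guinea pigs, so our species and stain need a manual check.
6. For each turn, divide the summed hand counts by the summed plug-in counts and scale that turn's results accordingly. One overall factor could distort the regional pattern.
7. Calibrate any old 0.0 data separately if they cannot be redone. Multiplying by 0.63 gives a rough whole-cochlea estimate in guinea pigs, but is not established for mice and never applies at 0.1.
8. Compute density as 10,000 × count / area in µm². File it with the software source, threshold and factors, because comparisons between lines depend on all three.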